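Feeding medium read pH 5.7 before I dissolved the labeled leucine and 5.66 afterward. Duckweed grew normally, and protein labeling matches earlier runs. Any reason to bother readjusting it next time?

No, there's no need to readjust it. A shift of 0.04 pH units is about the ordinary variation of a bench meter, and 5.66 is comfortably within the range duckweed likes. The plants themselves will usually move the pH more than that as they take up nutrients, and your normal growth and labeling show that the preparation works.

Keep making it the same way. It would only be worth another check if you used much more leucine, changed the medium, or switched to a stock dissolved in acid or base.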